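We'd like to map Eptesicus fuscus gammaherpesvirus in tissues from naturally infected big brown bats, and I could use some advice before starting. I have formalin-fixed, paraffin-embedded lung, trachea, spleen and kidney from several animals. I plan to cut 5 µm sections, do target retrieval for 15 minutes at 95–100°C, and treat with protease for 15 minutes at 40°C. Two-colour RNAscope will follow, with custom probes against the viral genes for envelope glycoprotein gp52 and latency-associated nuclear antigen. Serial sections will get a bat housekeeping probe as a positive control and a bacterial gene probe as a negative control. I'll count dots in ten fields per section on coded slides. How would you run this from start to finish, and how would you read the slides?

My first thought is whether the custom probes could light up uninfected bat cells, which the bacterial probe would not reveal. RNAscope needs paired probes bound side by side, and several pairs for a visible dot, so a host transcript would need substantial homology. With targets screened against the bat genome, I consider that unlikely. Uninfected bat cells would give a cheap confirmation.

I also wonder about viral DNA, which may become accessible where genomes are replicating. That would still mark infected cells, so the map would stand, but I would check an RNase-treated section before calling strong nuclear signal transcription.

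I would therefore proceed as planned. I would mount sections on charged slides, bake for an hour at 60°C, dewax, block peroxidase, and use your retrieval and protease conditions, adjusting only if housekeeping signal or morphology is poor. I would then hybridize for two hours at 40°C, amplify, develop both channels and counterstain, including infected and uninfected cell pellets if available. I would accept blocks with clear housekeeping signal and under roughly one negative-control dot per ten cells. Because infection may be focal, I would scan each whole section, then count ten systematically chosen fields, recording cell type, positive cells and dots per cell, with clusters scored separately. I would read gp52, with or without latency-associated nuclear antigen, as lytic expression, and the latter alone as consistent with latency. A blank section with good controls means virus was not detected there, although sparse latent cells could be missed.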